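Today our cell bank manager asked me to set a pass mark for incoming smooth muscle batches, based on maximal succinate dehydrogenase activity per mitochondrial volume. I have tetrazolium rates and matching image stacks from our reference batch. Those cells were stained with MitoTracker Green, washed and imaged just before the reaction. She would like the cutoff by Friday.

I can't base a cutoff on these rates. MitoTracker Green can depress activity even with washing and an artificial electron carrier, and a low reference could let weak batches pass. With no standard correction available, I need fresh measurements. I'll label reference cells with matrix-targeted GFP, image and assay them, and divide each rate by its volume density. GFP seems to preserve activity, though on slim evidence, so I'll check against unlabelled sisters, using 20–30 cells each. Incoming batches must get the same label, because GFP's higher volume densities would also shift the ratio.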